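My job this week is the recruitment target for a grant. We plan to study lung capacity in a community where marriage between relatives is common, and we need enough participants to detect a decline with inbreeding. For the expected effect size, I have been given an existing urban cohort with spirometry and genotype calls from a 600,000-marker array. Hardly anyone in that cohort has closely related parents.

Everything rests on the slope I borrow, because required sample size scales with its inverse square. The quickest source would be a regression on F_UNI from allele frequencies. But harmful recessives seem mostly to be rare, and in this urban cohort much of F_UNI's spread will be accidental homozygosity at common markers. Long homozygous runs do capture rare alleles, since both copies descend from one ancestral segment. With F_ROH as the genome fraction in those runs, I expect β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI). A halved slope would have me requesting four times the participants we need.

I'll therefore total each person's autosomal runs over 1.5 Mb from the unimputed calls and divide by 3,000 Mb. Regressing lung capacity on that, with age, sex and ten principal components, gives β. For 80% power at two-sided 5% significance, N ≈ [2.8 × residual SD/(β × SD(F_ROH))]², using the spread anticipated in the new community. I'll repeat this across β's confidence interval.

Researchers still disagree about these estimators, so before budgeting I'll model them jointly to verify that the effect follows F_ROH.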